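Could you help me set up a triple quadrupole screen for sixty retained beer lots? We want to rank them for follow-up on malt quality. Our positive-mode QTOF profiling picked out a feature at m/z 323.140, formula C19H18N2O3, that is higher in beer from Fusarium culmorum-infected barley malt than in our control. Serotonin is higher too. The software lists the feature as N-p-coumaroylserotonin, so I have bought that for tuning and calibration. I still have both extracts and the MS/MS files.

Protonated aromatic amides of this kind break at the amide bond, and the resulting acyl ion shows how the atoms are divided between the two halves. The precursor mass cannot show this. In beer from F. culmorum-infected malt, the 323.140 feature can rise with serotonin and broadly resemble coumaroylserotonin in MS/MS, yet give cinnamoyl at 131.050 instead of coumaroyl at 147.044. Its extra oxygen is on the amine half. A screen tuned on your standard could therefore make affected lots look clean.

1. Before tuning anything, find the acyl ion in your beer's own spectrum and subtract it from the calculated precursor, 323.139. This step matters most. An ion at 131.049 leaves 192.090, oxygenated serotonin or an isomer. An ion at 147.044 leaves 176.095, serotonin. An ion at 163.039 is caffeoyl and leaves 160.100, tryptamine.

2. If you find cinnamoyl, use 323.1 → 131.05 as the quantifier and test 103.05 and 77.04 as qualifiers. Optimize collision energies on the infected-beer extract. Keep 323.1 → 147.04 during development to distinguish the coumaroyl isomer.

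3. Look for relatives with the same acyl group. Check slightly later in the run for 307.144, tentatively cinnamoylserotonin, with the same cinnamoyl fragments and an amine ion at 177.103.

4. Spike your standard into the extract. A separate peak with a different acyl ion excludes coumaroylserotonin as the marker.

5. Confirm that the chosen transitions coelute with the untargeted feature under the same chromatography and are elevated over the control.

6. Rank the sixty lots by relative response, since your standard cannot calibrate a different compound. Report a putative oxygenated cinnamoyl-serotonin derivative, with the amine structure and oxygen positions unconfirmed.

Evidence for this marker across barley cultivars and fungal isolates is lacking. Repeat the acyl-ion check for each new beer matrix, because some may contain real coumaroylserotonin.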